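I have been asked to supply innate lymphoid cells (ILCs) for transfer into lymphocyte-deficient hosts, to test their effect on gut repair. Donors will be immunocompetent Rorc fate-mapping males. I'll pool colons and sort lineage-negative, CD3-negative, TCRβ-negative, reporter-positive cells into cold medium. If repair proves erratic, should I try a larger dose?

I would be assigning a function to whatever one selection rule collects. Labels often reach unintended cells, whose effects then get the target's name. In flies, a supposedly brain-specific genetic switch can raise sleep and later lower it, but the drop probably comes from nerve cord neurons that it also reaches.

My stowaways would be reporter-positive T cells with little surface receptor. A larger dose would deliver more of them, and I might credit ILCs with their effects.

So I'll fix the sort first. T cells can occupy roughly 40–80% of this gate, but they retain CD5. I'll stain it in a separate channel, set the cutoff against a fluorescence-minus-one control and donor T cells, and transfer only CD5-negative cells, recalculating the dose from that fraction.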